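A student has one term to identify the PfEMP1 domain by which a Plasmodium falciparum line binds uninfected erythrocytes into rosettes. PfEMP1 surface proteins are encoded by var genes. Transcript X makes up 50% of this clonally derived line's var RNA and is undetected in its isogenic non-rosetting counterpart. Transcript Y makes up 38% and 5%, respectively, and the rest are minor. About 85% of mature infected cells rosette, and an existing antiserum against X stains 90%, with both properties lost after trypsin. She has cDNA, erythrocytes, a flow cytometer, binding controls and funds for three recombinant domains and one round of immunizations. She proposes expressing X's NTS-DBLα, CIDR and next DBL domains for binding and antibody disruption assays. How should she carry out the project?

The case for X looks strong at first. It is the leading transcript, it is absent from the non-rosetting line, and with 90% of cells stained and 85% rosetting, at least 75% must do both. But moving from there to the ligand relies on the usual rule that each parasite displays one PfEMP1, so that a cell carrying X carries nothing else.

Do the numbers fit that rule? If Y belonged to a separate subpopulation, it would be confined to roughly the unstained tenth, yet it supplies 38% of the RNA. Those cells would need about seven times as much var RNA each as the X cells. That is possible, as is amplification bias or an untranslated transcript, but Y is also enriched nearly eightfold in the rosetting line. The simpler possibilities are that many cells display both proteins, or that the antiserum recognizes both. I know that exclusive var expression can have exceptions in cultured lines, although these data do not prove one here.

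Either possibility leaves Y a serious candidate. Trypsin cannot decide, since it could remove both proteins, and Y's 5% share in the non-rosetting line could simply represent too few cells to notice. Spending all three constructs and the only immunization round on X therefore risks ending the term with nothing, or with an X domain that binds in isolation but does not drive rosetting.

Which domains give the best coverage? From knowledge of rosetting variants, the erythrocyte-binding site usually lies in NTS-DBLα. The corresponding domain of Y is thus a better bet than X's downstream DBL.

She should express NTS-DBLα from both X and Y, keeping X's CIDR as the third construct, then compare erythrocyte binding by flow cytometry and immunize with each separately in the single round. She should check the new antibodies against both NTS-DBLα proteins for cross-reaction before interpreting disruption. I still slightly favour X, but the domain to name is the one that binds erythrocytes and whose specific antibodies break up rosettes.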